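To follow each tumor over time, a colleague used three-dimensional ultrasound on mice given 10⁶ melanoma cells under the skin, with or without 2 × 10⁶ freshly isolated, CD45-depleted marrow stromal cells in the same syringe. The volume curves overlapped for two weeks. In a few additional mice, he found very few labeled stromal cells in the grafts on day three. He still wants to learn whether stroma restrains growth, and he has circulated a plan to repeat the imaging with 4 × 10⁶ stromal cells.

The repeat should center on 10⁵ stromal cells, one twentieth of his original dose. Fresh marrow stroma can lose its suppressive effect as its share of the inoculum rises. One cell per ten tumor cells can restrain growth clearly, while parity does little and a twofold excess does nothing detectable. Ultrasound measures the same tumors that a balance would, so repeated scanning cannot recover an effect that the dose has removed. Subpopulations with different activities might offset one another at high doses, but that explanation is unproven.

The scarcity of labeled cells is no reason to add more. Stroma can dwindle to around one cell in a hundred within days and still leave tumors smaller later, which suggests that it acts early. Nor should he reduce the melanoma dose, since that would raise the ratio further.

The revised plan has five steps.

1. Hold melanoma cells at 10⁶ and keep the present isolation procedure.

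2. Give groups of about twelve mice 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells, with 10⁵ against none as the main comparison. Consider 3 × 10⁴ too, because the optimum may lie lower.

3. Scan as before, and weigh the tumors at about two weeks.

4. Repeat the best dose independently, adding a group given the same number of CD45-positive cells to test specificity.

5. Once a dose works, fractionate by CD31 and CD105 and measure Ly6G-positive cells in the tumors. Any Ly6G depletion needs depleted and isotype-treated mice both with and without stroma, because depletion alone can shrink tumors.

Support for this dose response is thin, and other groups have had mixed outcomes, so his titration is also the check on whether it applies in his hands. If the curves still overlap, he should limit that conclusion to the doses he used.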